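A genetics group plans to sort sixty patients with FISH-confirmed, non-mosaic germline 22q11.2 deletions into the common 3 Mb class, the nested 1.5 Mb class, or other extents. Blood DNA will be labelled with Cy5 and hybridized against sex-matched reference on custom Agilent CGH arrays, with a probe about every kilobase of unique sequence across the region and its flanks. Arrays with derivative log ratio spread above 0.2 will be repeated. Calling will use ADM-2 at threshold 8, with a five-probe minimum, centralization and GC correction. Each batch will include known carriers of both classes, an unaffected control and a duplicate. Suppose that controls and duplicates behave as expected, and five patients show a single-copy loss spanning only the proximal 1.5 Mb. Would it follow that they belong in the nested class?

The classification depends on how faithfully missing DNA becomes a run of lowered probe ratios. A non-mosaic germline deletion leaves one copy instead of two throughout the blood sample, giving an ideal log2 ratio of minus one. Even with some compression during hybridization, that shift is several times the permitted noise, and there is no normal cell population to dilute it.

Some sequence never contributes to the result. The low-copy repeats that mediate these deletions lack unique probes, so a breakpoint can be placed within a repeat block but not at an exact base. That does not undermine these classes, which are defined by the blocks involved. The common deletion runs from repeat A to D, and the nested one from A to B. Unique sequence between B and D should supply several hundred probes, as a rough estimate, so a deletion extending to C or D would be plainly different.

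Signal could also disappear during analysis. Centralization can misplace zero when much of a targeted array is deleted, but it moves all probes together and cannot create a step at B. Known carriers of both classes would also expose that error. GC correction is unlikely to erase a full single-copy loss, and ADM-2 at threshold 8 should not overlook hundreds of consistently lowered probes. A reference deletion masking the distal segment would be rare and would distort other samples sharing that reference.

Finally, the array adds together both homologues, so a distal duplication on the other chromosome could conceal part of a longer deletion. However, this requires a rare second rearrangement with matching boundaries, which is not a credible explanation for five patients showing a recognized recurrent pattern.

The five patients can be assigned to the nested class as planned. With proximal loss, retained distal sequence and correctly behaving controls, the risk of misclassification is very low, and confidence in that reading is high.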